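An experimental treatment can change the making or collection of a signal independently of the process under study.

Removing certain gene-activating cofactors can make cells produce more of an introduced protein. When its attachment to chromosomes is measured, the extra molecules possibly make up for poorer attachment, so the total looks unchanged.

In Raman microscopy, a voltage reorients a liquid crystal but also alters its refractive index. The focus distorts differently at each depth, exaggerating differences in reorientation. The two cases share a logic, though not a mechanism.

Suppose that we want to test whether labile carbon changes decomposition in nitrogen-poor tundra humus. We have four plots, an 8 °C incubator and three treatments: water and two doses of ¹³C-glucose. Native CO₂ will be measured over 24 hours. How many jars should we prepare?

Before counting, ask whether the treatment can reach the readout by another route.

| Case | Treatment | Process | Side route |
|---|---|---|---|
| Cells | Cofactor removal | Binding | Protein supply |
| Crystal | Voltage | Reorientation | Focus |
| Humus | Glucose | Decomposition | Choice of respiratory fuel |

If microbes respire glucose while digesting humus for nitrogen, native CO₂ will understate decomposition, however many replicates we run.

In spruce soil, respiration of native carbon can sink as gross nitrogen mineralisation rises severalfold. Tundra needs checking with ¹⁵N pool dilution, which destroys its samples. Prepare 48 jars: twelve for gas, and twelve each for extraction at 0, 4 and 24 hours. Label the extraction jars with ¹⁵NH₄Cl at 3 mg N per kg. Nitrogen supplies no correction factor for CO₂, so analyse each flux against its control and interpret them side by side.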